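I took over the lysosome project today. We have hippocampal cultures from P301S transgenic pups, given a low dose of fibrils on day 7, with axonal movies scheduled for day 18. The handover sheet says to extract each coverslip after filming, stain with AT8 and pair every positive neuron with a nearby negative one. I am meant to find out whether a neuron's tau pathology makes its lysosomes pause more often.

I can't assume those partners are healthy. Extraction could erase widespread AT8 staining caused by seeding, leaving me comparing two affected groups. I'll film unseeded P301S cultures too and see whether the neighbours behave like them.

Since other labs' results are mixed, I need my own pilot, fixed before any detergent. If AT8 tells seeded from unseeded, I'll drop extraction and give diffuse or punctate cells their own early-pathology class, checking the filmed axon as well. If everything stains strongly, I'll just call inclusions present or absent by MC1, pFTAA or extraction.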